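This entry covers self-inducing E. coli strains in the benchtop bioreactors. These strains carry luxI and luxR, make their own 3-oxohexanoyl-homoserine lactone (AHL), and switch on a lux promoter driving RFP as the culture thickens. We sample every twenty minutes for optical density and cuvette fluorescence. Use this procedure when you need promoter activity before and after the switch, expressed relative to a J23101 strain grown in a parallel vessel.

1. **Leave luxR out of any reference that makes or encounters AHL.** This choice matters most. Simply swapping J23101 into the complete circuit exposes it to LuxR plus AHL, which can repress it. A fractional loss r inflates results by 1/(1 − r), potentially severalfold at high AHL. As AHL accumulates, the growing error can pass for stronger induction.

2. **Match the backbone, reporter, ribosome binding site and promoter–reporter junction.** Differences in these would be mistaken for promoter strength. Run both vessels with the same medium, temperature and aeration.

3. **Measure the LuxR cassette's burden separately.** Compare J23101 reporters with and without the cassette, in strains lacking luxI and in fresh medium. The cassette can roughly halve output from a medium-copy plasmid without slowing growth, though low-copy reporters tend to suffer much less.

4. **Calculate S = (dF/dt)/OD from background-subtracted readings.** This converts accumulated fluorescence F into synthesis per cell. Average within exponential growth, using separate windows before and after the switch for the test strain.

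5. **Calculate Relative Promoter Units as S(test)/S(LuxR-free reference).** Use one denominator for both windows, so that any change belongs to the test strain.

6. **Run a diagnostic in the strains lacking luxI.** Evidence for the repression comes from a narrow set of conditions, so its size must be measured here. Give J23101 strains with and without LuxR either solvent or AHL at the level your reactor reaches. With LuxR, r = 1 − S(AHL)/S(solvent). Never normalize to the culture containing both.

7. **Test PlacIQ in parallel.** If it stays steady while J23101 falls only with both components, repression is specific. If both fall, suspect a global effect. A normal growth trace cannot settle this.

8. **Check other susceptible promoters.** J23101, J23102 or J23104 may also weaken within the circuit, including upstream of luxR.

9. **Record the reference's LuxR and AHL status, with the measured burden.** Others need these to compare runs.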